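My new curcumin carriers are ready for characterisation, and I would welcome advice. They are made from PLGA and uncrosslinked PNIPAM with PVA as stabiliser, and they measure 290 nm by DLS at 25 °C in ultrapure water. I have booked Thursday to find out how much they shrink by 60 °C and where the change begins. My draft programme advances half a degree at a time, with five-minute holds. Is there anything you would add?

Split Thursday into two experiments, and begin with a direct jump. The hot diameter of these blends is set by how fast they cross the transition. Your draft averages at most 0.1 °C/min, which could make carriers capable of shrinking by about half look almost inert. Extra time at 60 °C is unlikely to recover the missing shrinkage.

For the amount, record five measurements at 25 °C, then send the sample to 60 °C with no stops, at no less than about 10 °C/min. Allow half a minute, or longer if the values drift, and record another five. Cool, verify that the original distribution is back, and complete three to five cycles. Quote 100 × (1 − hot size/cold size), specifying the actual heating rate, weighting, medium and elapsed hot time.

For the onset, separately step by 1 °C from 30 to 36 °C, then visit 38, 40 and 60 °C at the same concentration. Expect a larger endpoint.

If you later switch to PBS, measure promptly, as hot aggregation can continue for hours.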